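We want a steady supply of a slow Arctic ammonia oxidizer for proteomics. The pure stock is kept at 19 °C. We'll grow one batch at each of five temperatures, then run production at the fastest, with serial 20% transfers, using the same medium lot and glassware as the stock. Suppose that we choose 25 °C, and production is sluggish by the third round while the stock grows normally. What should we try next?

Most people would blame the medium or dirty glassware, but your healthy stock would share both.

Look instead at how the temperature was chosen: a short audition selected the conditions for a long job. That favours whatever gives an immediate boost, even if it also causes a slow deterioration that emerges only after the choice is made.

Your first batch would cover about 2.3 doublings of cells raised at 19 °C. A cold-adapted ammonia oxidizer can be quickest over that span at a temperature it cannot sustain, and then lose speed in both the second and third passages. Heat damage probably accumulates over generations, though this hasn't been demonstrated. So 25 °C would likely be too warm, and waiting for the line to acclimate could cost you months and leave you with the proteome of failing cells.

Restart from the 19 °C stock, with triplicates at 17, 19, 21, 23 and 25 °C in 1 mM ammonium. Measure nitrite on day zero and about twice weekly, and transfer 20% whenever it reaches 600–700 µM, for at least three passages. Keep the parent bottles to see where nitrite levels off. For each passage, calculate the slope of ln(nitrite) over the exponential stretch, and abandon temperatures where that slope or the final nitrite keeps sinking relative to 19 °C. Extending the series into real cold would take about a year, and production doesn't need it. Grow your material at the fastest temperature that holds its rate, even if that proves to be 19 °C itself.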